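Dear student,

Stool from a person with short bowel syndrome can test positive for several genes of a bile acid pathway while containing almost none of its products. Bacteria lacking the pathway probably contribute similar genes, so counting the matches exaggerates what the gut can do.

Mouse researchers have a related difficulty. A treatment aimed at brain microglia through two of their characteristic genes also wipes out a class of lung macrophages, which express the same pair. In both cases, the rule for recognising something admits more than its users intend. That brings me to your question.

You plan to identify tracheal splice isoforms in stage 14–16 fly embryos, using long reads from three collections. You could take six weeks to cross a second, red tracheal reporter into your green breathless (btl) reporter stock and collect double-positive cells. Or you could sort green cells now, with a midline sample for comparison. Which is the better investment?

Your rule would be "green means trachea", and your equivalents of the lung are amnioserosa, lateral ectoderm and endoderm, where btl is also active. An endodermal isoform would be present in the sort, absent from midline, and wrongly declared tracheal.

Make the cross. However well btl serves for imaging, it sorts too broadly for a midline comparison to correct. But remember that two markers weren't enough in those mice. Check whole embryos at high gain, at each stage, to see that your colours coincide only in trachea. Then test several gates by qPCR for trachealess, each other labelled tissue and unlabelled mesoderm. Sequence once tracheal enrichment clearly exceeds the others, and change the pairing if it doesn't.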